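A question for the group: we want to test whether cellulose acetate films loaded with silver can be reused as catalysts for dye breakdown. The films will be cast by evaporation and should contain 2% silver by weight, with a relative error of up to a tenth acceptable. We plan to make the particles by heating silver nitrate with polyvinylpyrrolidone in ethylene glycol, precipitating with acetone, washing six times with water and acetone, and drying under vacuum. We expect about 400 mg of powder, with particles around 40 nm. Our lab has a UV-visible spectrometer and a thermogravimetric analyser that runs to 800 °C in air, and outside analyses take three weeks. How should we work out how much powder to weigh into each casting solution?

Your tolerance allows films between 1.8 and 2.2% silver, so weighing the powder as pure metal would work provided it is at least 90% silver. The question is how much else survives the washing.

Spheres of 40 nm have about 14 square metres of surface per gram. A bound polyvinylpyrrolidone layer of a few milligrams per square metre would therefore contribute only a few percent of the mass, which you could tolerate. Free polymer is less predictable. Water removes it, but acetone can bring it down with the particles, so the effectiveness of six washes depends on your solvent proportions. I would expect fairly clean powder, though I could not guarantee 90%.

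Nitrate and ethylene glycol worry me less, because both should leave readily in water. Surface oxidation should add very little mass at this particle size.

The UV-visible spectrum would be a poor assay, since plasmon intensity depends on size, shape and aggregation as well as concentration. Thermogravimetry suits the problem much better. In air, the polymer burns away, while silver remains metallic and well below its melting point. Any silver oxide decomposes, and your recipe contains nothing else that should leave appreciable ash. A run costs about 10 mg of your 400 mg and an afternoon, so waiting three weeks for outside analysis buys little.

I would mix the dried batch well, heat a portion to 700 °C in air, and take the residue divided by the starting mass as its silver fraction. The powder to weigh is then 0.02 times the total dry film mass, divided by that fraction. For example, a 92% residue means 21.7 mg of powder plus 978.3 mg of dry cellulose acetate per gram of film, with solvent excluded. Just confirm that the mass has levelled off before reading the residue. Since evaporation leaves the silver behind, I am confident this will put your average loading within tolerance.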